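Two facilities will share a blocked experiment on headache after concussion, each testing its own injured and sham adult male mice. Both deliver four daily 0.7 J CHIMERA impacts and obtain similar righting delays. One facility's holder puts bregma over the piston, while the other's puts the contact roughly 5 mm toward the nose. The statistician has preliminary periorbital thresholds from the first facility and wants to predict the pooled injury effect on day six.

Applying the first facility's effect to both could overstate the pooled drop about twofold. Similar righting establishes similar loss of consciousness, which can occur without facial sensitization. The prediction therefore needs a term for where the piston lands.

For a mouse struck at site s, write

threshold = local sham mean − D(s) + error.

If a fraction p of injured mice are struck over bregma, with shams allocated likewise, averaging gives

pooled drop = p × D(bregma) + (1 − p) × D(anterior).

Under this regimen, expect D(bregma) to be substantial and D(anterior) to be near zero. Hence

pooled drop ≈ p × D(bregma).

Equal enrollment halves the effect. Because sample size scales with the inverse square of the effect, it also roughly quadruples the animals needed.

The remedy is to make p equal one. Align both holders to bregma using external landmarks, and verify contact with ink.

The near-zero term rests on limited evidence, with no known boundary between sites. To check it, run sham and both positions within one facility at equal energy, then estimate D(bregma) − D(anterior) with a confidence interval.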